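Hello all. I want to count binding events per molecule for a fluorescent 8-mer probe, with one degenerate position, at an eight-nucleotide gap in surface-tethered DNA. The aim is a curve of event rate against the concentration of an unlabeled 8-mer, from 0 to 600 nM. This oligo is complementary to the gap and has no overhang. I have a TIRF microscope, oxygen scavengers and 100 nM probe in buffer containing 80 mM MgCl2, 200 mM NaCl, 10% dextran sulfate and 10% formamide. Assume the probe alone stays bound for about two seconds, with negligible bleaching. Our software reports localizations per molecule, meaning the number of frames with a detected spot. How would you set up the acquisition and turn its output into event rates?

The software's number is roughly the event rate multiplied by the movie length and the bound time, divided by the frame interval. Dividing by the frames in a two-second visit therefore gives events only if visits still last two seconds when competitor is present. Could their length change?

If the oligo just occupies empty gaps, it makes visits rarer without shortening them. It has the same sense as the probe, so it shouldn't sequester it in solution. With no overhang, and a probe filling all eight bases, there is also no obvious toehold for displacement.

But a duplex that lasts only two seconds frays, and a competitor need only capture a few transiently exposed bases to hasten its departure, though labs have had mixed results on whether this happens without a toehold. The degenerate position means some probes are mismatched and especially vulnerable, while high magnesium and dextran sulfate favor association. I can't tell whether that matters at 600 nM, but it is a real risk, and it would make the frame count fall faster than the arrival rate. Your lifetime for probe alone cannot exclude it. Bleaching is negligible, so I'd drop that as a cause of shortened visits.

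Counting arrivals directly avoids the assumption. Frames of 100 ms give about twenty per normal visit, leaving room for considerable shortening. Background from 100 nM probe argues against going much faster and favors a shallow evanescent field.

I would therefore record continuous ten-minute movies at 100 ms, with scavengers and constant illumination, probe concentration and buffer. Locate the molecules without competitor first and follow those same positions through the equilibrated titration, so that molecules which go silent remain as zeros. Export the detections by frame, or extract traces from the movies, and merge consecutive bright frames into one event, bridging single-frame dropouts. Divide events by total observation time, since time blocked by competitor is part of the effect you want.

Read the durations from those same traces, and repeat with faster frames wherever they shrink toward two or three frames. I am confident in plotting these linked events per molecule per minute, whether or not displacement occurs.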